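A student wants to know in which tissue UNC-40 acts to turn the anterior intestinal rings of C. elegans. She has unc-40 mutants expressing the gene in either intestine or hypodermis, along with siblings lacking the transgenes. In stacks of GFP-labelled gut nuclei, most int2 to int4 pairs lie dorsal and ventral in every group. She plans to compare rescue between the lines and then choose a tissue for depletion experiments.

**1. Can these stacks identify the tissue?**

No. Nuclei can lie dorsal and ventral inside cells that are still left and right. Rotation of int3 and int4 almost always fails in unc-40 mutants, yet their nuclei make the defect look minor. Even complete rescue could therefore go unnoticed.

**2. How should she measure rescue?**

She should cross in an intestinal membrane reporter and a general membrane reporter of another colour. She then collects confocal stacks at about 395–440 minutes, confirming the window in wild type, and reslices each ring transversely. The four-cell int1 and germ-cell-associated int5 help identify the rings. The ventral neurons and the hypodermis between the dorsal muscle quadrants define the midline.

A ring has rotated when both boundaries between its cells have travelled the same way around the gut, centring one cell dorsally and the other ventrally. Boundaries near the midlines mean failure, wherever the nuclei are, and one shifted edge is insufficient.

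For direction, she should image about every eight minutes from before rotation begins, near 340 minutes. Normally the right cell passes dorsally to reach beneath the left dorsal muscles, which is clockwise from the anterior. About a third of mutant int2 rings still turn, usually backwards, so a turned int2 alone does not show rescue.

**3. What must she check before choosing a tissue?**

Siblings without a transgene should show nearly universal int3 and int4 failure, while stage-matched wild type should mostly, though not always, complete rotation. A second ring with three or four cells indicates failed intercalation and is recorded separately. Normal cell counts do not prove rotation, although a kinked anterior lumen near hatching supports a defect. She can then ask, ring by ring, which transgene restores clockwise turning. Her conclusion will not cover the posterior rings, which rotate later.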